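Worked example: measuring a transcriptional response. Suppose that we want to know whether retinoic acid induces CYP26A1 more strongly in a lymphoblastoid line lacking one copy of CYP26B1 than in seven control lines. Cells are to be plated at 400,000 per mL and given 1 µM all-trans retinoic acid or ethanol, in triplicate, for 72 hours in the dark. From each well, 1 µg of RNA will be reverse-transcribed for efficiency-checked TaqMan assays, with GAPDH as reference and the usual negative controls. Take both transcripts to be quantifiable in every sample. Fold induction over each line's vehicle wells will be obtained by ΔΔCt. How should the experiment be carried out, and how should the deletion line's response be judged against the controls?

Fold induction depends on its denominator. Serum supplies retinoids, so reduced CYP26B1 activity could raise basal CYP26A1 and shrink the apparent response. A twofold baseline rise would halve the ratio, but losing one copy of one clearance enzyme will probably do less at such low retinoid levels. Because vehicle expression is quantifiable, any shift will be visible in the ΔCt values.

Ethanol can alter retinoid metabolism, but at a matched 0.1% or less it should contribute little beside 1 µM retinoic acid. Treatment could also shift GAPDH, although only a line-specific shift would distort the comparison, and equal RNA input allows that to be checked.

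The experiment can proceed as planned. All lines should be plated in logarithmic growth with one serum lot, dosed from fresh stock under dim light and harvested together at 72 hours. For each line, ΔCt is CYP26A1 Ct minus GAPDH Ct, ΔΔCt is treated minus vehicle ΔCt, and induction is 2^(−ΔΔCt). The deletion line's log2 induction should be compared with the seven control line means, with baseline and treated levels shown alongside. A value more than about 2.6 control standard deviations above their mean exceeds the 95% prediction interval and supports stronger induction in this line, although one line cannot establish that the deletion caused it.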